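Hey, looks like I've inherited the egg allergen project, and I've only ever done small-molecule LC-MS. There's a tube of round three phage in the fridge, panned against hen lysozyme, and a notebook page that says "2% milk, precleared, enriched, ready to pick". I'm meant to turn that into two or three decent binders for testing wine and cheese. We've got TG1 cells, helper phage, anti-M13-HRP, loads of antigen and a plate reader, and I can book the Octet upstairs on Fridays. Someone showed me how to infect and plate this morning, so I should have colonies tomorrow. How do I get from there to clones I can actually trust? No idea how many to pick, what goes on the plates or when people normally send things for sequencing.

Pick about 90 colonies into 2xTY with 2% glucose and your phagemid's antibiotic (usually ampicillin, 100 µg/mL). Grow overnight and save glycerol stocks. Subculture to OD600 0.5, add helper for an hour at 37°C, then pellet and grow overnight at 30°C without glucose, adding 50 µg/mL kanamycin alongside the ampicillin.

Coat ELISA plates with lysozyme, bovine alpha-lactalbumin (5 µg/mL each) or buffer. Alpha-lactalbumin is lysozyme's milk homologue, and even "precleared" clones can bind both equally, risking false positives in cheese. Block with 2% BSA, since lysozyme sticks to milk casein. Add supernatants, then anti-M13-HRP (an hour each, washing with PBS-Tween), and develop with TMB. Include helper-only controls.

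Sequence clones whose lysozyme signal exceeds five times that on both other plates. Restreak and retest unique ones against milk and casein, and check that free lysozyme competes.

Express the best six solubly, rank them on the Octet with matching lysozyme and alpha-lactalbumin titrations, and choose by clean blanks and spike recovery in lysozyme-free wine and high-salt cheese extract.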